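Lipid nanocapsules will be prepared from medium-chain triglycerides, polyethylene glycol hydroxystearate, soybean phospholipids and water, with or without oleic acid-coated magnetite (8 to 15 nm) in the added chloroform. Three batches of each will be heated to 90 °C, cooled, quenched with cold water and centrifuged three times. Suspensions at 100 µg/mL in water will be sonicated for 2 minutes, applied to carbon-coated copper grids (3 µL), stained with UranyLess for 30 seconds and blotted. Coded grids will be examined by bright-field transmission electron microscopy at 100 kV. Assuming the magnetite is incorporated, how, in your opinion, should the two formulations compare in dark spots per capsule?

Let's start with what makes something dark in bright field. Triglycerides, polyethylene glycol and phospholipids consist mainly of light elements and scatter weakly. Magnetite is about five times as dense and also diffracts, so crystals of 8 to 15 nm should be readily visible through a small lipid capsule at 100 kV. Their oleic acid coating favours the oily phase, and neither 90 °C nor brief sonication will destroy them.

Now we ask whether the empty capsules could have spots too. UranyLess contains lanthanide salts, which scatter strongly, can bind phospholipid headgroups and precipitate with free phosphate. To erase the difference, the stain would have to produce many compact deposits of about the crystal size on the capsules, or be thick enough to hide the crystals. Here we have washed particles in water, no phosphate buffer, and a short stain followed by blotting. We would mainly expect dark rims and a fine background, with occasional irregular deposits in both formulations. That could add some false counts, but is unlikely to rival the magnetite.

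We should also consider what we are sampling. Centrifugation favours dense, heavily loaded capsules, and drying can place a free crystal over a capsule. These effects could inflate the apparent loading, but given that magnetite is incorporated, they would not reverse the comparison.

So we expect clearly more dark spots per capsule with magnetite, appearing as sharp 8 to 15 nm dots or clusters, while the plain capsules should have few or none. Loading will probably be uneven, with some empty capsules, and overlapping crystals will prevent exact counts. We can count by size and position within the capsule outline, using the plain formulation as the stain background. An unstained grid would settle any doubtful spots, since magnetite remains dark without stain.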